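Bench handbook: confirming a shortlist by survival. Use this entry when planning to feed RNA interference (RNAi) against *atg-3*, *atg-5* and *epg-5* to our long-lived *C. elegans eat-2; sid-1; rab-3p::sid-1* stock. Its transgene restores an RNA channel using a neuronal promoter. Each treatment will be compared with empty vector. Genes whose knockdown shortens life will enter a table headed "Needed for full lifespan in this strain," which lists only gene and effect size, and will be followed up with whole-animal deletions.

1. Run the survival assay as usual, because the table names no tissue. In *eat-2; sid-1* worms, *rab-3p::sid-1* allows RNAi in the intestine as well as neurons. That matters when someone credits an effect to neurons alone, a claim that requires testing for gut knockdown with intestinal *elt-2* RNAi. Here a gene earns its entry whichever tissue responds, and the deletions will remove it everywhere.

2. Verify the identity of each RNAi clone, so that any effect is assigned to the correct gene.

3. Synchronize the worms and divide them among treatments on the same day. Shared age, temperature and plate batch make the empty-vector comparison fair.

4. Transfer adults away from their offspring and score survival every other day with the labels hidden. Censor lost animals, since their death dates are unknown.

5. Compare curves with a log-rank test, allowing for the three comparisons, and repeat with an independent cohort to establish reproducibility.

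6. Enter each gene that reproducibly shortens life, record the size of its effect and order its deletion strain.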